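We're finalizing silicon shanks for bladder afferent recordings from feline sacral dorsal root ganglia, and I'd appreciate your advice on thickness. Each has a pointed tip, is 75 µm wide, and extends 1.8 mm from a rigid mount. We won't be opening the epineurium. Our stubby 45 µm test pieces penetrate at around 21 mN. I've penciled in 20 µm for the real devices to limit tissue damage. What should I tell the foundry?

Provisionally ask for about 38 µm, and settle it as follows.

1. Assume the tip is free to move, so K = 2. Points skate on the curved epineurium, and the ganglion can shift even after they catch. Your 20 µm design appears to carry 53 mN under the standard pinned assumption (K = 0.7), but carries only about 6 mN when unrestrained.

2. Calculate the baseline from t = [12F(KL)²/(π²Ew)]^(1/3). Your length, width and force, with E = 169 GPa, give about 30 µm.

3. Remeasure F near that thickness and recalculate. Use pieces too short to buckle, because flimsy ones register only the easy entries.

4. Add a margin for tissue and fabrication variation. Doubling the present load gives roughly 38 µm. Supporting evidence is limited, and reliability right at the baseline is untested.

5. If that section is too damaging, reduce the length or add a rib, keeping K = 2.

6. Film prototypes entering fresh ganglia at your working angle, and look for an abrupt fall in force without prior bowing.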